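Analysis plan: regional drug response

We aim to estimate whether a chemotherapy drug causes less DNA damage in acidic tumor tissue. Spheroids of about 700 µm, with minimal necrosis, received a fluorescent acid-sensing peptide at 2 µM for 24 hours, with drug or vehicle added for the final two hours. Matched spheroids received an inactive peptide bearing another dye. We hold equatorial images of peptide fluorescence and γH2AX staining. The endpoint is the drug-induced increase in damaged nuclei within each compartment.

The endpoint depends chiefly on drawing the compartments correctly, so we will fix them before viewing γH2AX. Our probe, pH-low insertion peptide (pHLIP) variant 3, should be retained in acidic tissue strongly enough over a day to overcome restricted penetration. We therefore anticipate an intense core, separated from a moderate nonspecific rim by a trough roughly 50-100 µm deep. Masking the bright center as an artifact would remove the tissue of interest, while a simple positive threshold would pool it with the heavily drug-exposed surface.

We will average background-subtracted probe intensity P and non-inserting control intensity K in 20 µm steps of depth d, then calculate S(d) = P(d) − K(d) × P(rim)/K(rim). The acidic mask will cover the region beyond the trough where S rises and K does not. Drug-minus-vehicle damage will be reported separately for core, trough, and rim.

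Since this labeling pattern rests on a single cell line, we will verify it in both arms. Drug access also changes with depth, so reduced core damage alone will not establish acidity as the cause.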